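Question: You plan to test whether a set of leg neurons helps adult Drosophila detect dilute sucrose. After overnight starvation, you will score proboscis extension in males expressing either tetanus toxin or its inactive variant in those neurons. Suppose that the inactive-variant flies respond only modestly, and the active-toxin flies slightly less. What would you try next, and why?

Model answer: The word "modestly" rests entirely on a control that has itself been altered. When a comparator has some of the treatment's effect, it uses up part of the available range, and subtraction leaves only a remnant. Immune cells in a supposedly uniform attractant can drift directionally, possibly because the surrounding gel binds attractant and makes a gradient. Subtracting that drift understates their response to a real gradient.

The inactive variant may similarly be lowering extension already. We could then wrongly decide that this sucrose concentration is barely detectable, or that the neurons hardly matter.

Inactive toxin can leave larval attraction between non-expressing and silenced levels. Indirect toxicity is suspected but unproven, and the same behavior in adult feeding cannot be assumed. I would therefore keep the concentration and repeat both groups beside matched flies expressing neither toxin, using toxin-transgene-only and driver-only controls. If those respond more strongly, they define normal extension, and the inactive score was an underestimate. Only the further drop with active toxin could be credited to synaptic block. If they agree closely with the inactive group, I would run a dose-response curve in non-expressing flies.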